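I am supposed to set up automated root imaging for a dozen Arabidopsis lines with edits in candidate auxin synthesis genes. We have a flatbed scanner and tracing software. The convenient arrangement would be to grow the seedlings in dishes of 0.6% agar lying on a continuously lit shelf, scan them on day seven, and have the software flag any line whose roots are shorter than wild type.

Better tracing won't help much when even auxin-deficient wei8-1 grows roots of about normal length on that shelf. Its gravitropism becomes badly impaired and its meristems degenerate on upright 1% agar with sucrose, after three days dark and four days light. My bet is that similarly weak lines will show up that way too. I'll rack the plates vertically on that schedule, laying them down only for the final scan, and have the software divide downward distance by root length. Every plate will carry wild type and wei8, and I'll repeat any run where they fail to separate.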